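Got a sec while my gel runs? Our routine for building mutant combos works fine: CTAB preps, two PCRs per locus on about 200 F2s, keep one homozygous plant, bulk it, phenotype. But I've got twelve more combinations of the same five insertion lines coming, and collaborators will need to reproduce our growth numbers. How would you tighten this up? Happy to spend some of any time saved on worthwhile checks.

The main thing I'd change is keeping only one plant, because any background mutation it carries becomes part of your growth numbers. Keep three independent homozygotes per combination, plus a wild-type sibling where available, and bulk and phenotype them separately.

Save the time on genotyping. Swap CTAB for a quick Edwards prep in 96-well format, and combine both gene primers and the border primer in one reaction, once you've tested it on known heterozygotes. Score one locus first, then test only its homozygotes at the next. For unlinked doubles, 96 F2s give about six hits. For triples or linked loci, keep a plant fixed at all but one locus and heterozygous there, so a quarter of its progeny are what you want. Plan the twelve crosses around shared parents too, since crossing two doubles with a common insertion keeps that insertion fixed.

I'd spend the savings on sequencing, ideally with long reads, as extra insertions and rearrangements are common. Start with the individual plants you cross, recording which founded each line. Then sequence each finished line you'll report, checking read depth for several hundred kilobases either side of each insertion. Lines from one homozygous stock can differ by a large duplication there while genotyping identically and looking normal in routine growth. How often is unknown, but one clean line can't vouch for its relatives.

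Bulk everything alongside wild type, re-genotype the bulks at all five loci, and measure growth in three independent runs with randomised positions.

Send collaborators those same seed lots, including your wild type, with measured light, temperature, soil and watering details. Have them try two genotypes first, comparing effects relative to wild type, which travel better than absolute sizes.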